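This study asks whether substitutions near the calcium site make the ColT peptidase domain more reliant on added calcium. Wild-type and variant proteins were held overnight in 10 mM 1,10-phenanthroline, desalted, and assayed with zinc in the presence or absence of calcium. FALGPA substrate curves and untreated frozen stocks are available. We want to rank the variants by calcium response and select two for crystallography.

**Eligible data.** The existing curves will not determine the ranking. Activity that this domain loses to overnight phenanthroline is not restored by either metal or both, so even wild type could appear indifferent to calcium. We will instead treat the frozen stocks overnight at 4 °C with 10 mM EDTA, whose effect is reversible, and carry mocks alongside. Desalted samples will receive no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both.

**Initial check.** Because laboratories have had mixed results, we will first compare recovery from both chelators in wild type. After EDTA, we anticipate substantial residual activity and a few-fold gain with both metals. Residual activity will not be grounds for exclusion.

**Calculation.** We will fit v = Vmax[S]/(Km + [S]) over 0.03 to 3.5 mM substrate, using independently repeated triplicates. Calcium response will be Vmax with both metals minus Vmax with zinc alone, divided by the Vmax of that protein's mock given both.

**Selection.** We will rank responses with their confidence intervals. Variants that fail to recover will be listed as unresolved, since failed reloading cannot demonstrate calcium independence.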